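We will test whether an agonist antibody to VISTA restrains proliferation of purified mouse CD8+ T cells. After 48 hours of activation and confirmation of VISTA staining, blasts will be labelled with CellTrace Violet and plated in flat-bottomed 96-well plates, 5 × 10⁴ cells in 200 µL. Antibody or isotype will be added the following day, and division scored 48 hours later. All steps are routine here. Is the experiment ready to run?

The target is verified in one culture, but the antibody is given a day later in another. A quality check describes cells at the moment it is made. When their circumstances change afterwards, the verified property may lapse while everyone continues to rely on it.

Your wells work out to 2.5 × 10⁵/mL. Activated mouse CD8+ cells need roughly twelve times that, about 3 × 10⁶/mL, to maintain surface VISTA. Below this it disappears within 24 hours, although dense cultures stay positive for at least 72. The reason is unknown. Your agonist would arrive after its target had gone, and equal division would be taken as evidence that VISTA does not restrain these cells.

I would revise the plating first. Put at least 6 × 10⁵ live cells in each 200 µL well, equally in both arms, and feed by replacing part of the medium, since crowded blasts exhaust it quickly. As the threshold rests on one laboratory's work, pilot 0.5, 1, 2, 3 and 5 × 10⁶/mL, and take the lowest density that maintains staining and viability, checking that the cells still divide. Include antibody-free wells to stain at dosing and at harvest, and interpret a negative result only if those remain positive.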